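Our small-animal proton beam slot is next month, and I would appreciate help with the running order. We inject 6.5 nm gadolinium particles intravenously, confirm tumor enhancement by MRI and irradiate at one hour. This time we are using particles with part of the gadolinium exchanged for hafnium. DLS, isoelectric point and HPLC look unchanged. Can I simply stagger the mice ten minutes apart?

Establish the waiting time before staggering anything. Whatever the beam, particles this close to the kidney's filtration limit may circulate much longer after a 1–2 nm shift that your checks can miss. A bright tumor does not show that blood has cleared, and replacing gadolinium changes the signal per particle.

Compare old and new particles by Taylor dispersion with ICP-MS, separating fragments by Gaussian fitting. Use D = r²t/(24σ²) and diameter = kT/(3πηD), with capillary radius r, mean elution time t, temporal variance σ², thermal energy kT and viscosity η.

The size explanation is tentative, so measure distribution regardless. Give each particle at treatment dose to at least three tumor-bearing mice per time, sampling at 1, 4 and 24 hours and 7 days. Assay both metals in blood, tumor, kidney, liver, spleen and tissues along the beam, checking metal ratios and any liver accumulation.

Schedule protons for when tumor content persists and blood and nearby tissue levels have declined, adding samples if necessary. Then count backward from your slot to set injection times.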